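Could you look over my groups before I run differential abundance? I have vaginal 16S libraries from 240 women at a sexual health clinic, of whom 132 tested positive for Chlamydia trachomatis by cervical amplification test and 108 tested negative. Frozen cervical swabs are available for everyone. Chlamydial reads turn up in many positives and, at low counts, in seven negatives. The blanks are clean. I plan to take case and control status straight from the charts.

Retest those seven before accepting them as controls. Low burden or uneven sampling can defeat even a diagnostic with an excellent detection limit, and at your prevalence I would expect most to be infected.

1. Check the arithmetic. The infected proportion of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. With prevalence p at 0.55, specificity Sp near 1 and clinical sensitivity Se between 0.90 and 0.98, you would expect roughly three to twelve women. Seven needs no further explanation.

2. Extract their frozen cervical swabs separately and run C. trachomatis qPCR in replicate. This is the deciding step, because my expectation rests on little evidence.

3. Process blanks and swabs from test-negative women without reads alongside them. Similar positivity there would undermine the result.

4. Count each confirmed woman as a case, and save her chart label for a sensitivity analysis.

5. Keep chart-positive women as cases even when they have no reads.

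6. Plot read abundance against qPCR burden among infected women, looking for a moderate upward trend. Then run differential abundance on the corrected groups.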